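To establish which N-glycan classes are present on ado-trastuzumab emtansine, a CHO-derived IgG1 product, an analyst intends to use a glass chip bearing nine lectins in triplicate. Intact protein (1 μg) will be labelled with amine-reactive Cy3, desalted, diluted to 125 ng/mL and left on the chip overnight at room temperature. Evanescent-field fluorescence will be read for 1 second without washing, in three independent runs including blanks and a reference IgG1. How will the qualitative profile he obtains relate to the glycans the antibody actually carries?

The conjugate differs from an ordinary reference IgG1 by carrying about 3.5 DM1 molecules per antibody, so any effect of the drug would not cancel in the comparison. To erase a glycan class, however, DM1 would have to obstruct it on most molecules. These small groups are scattered over dozens of lysines, and conjugation leaves the Asn297 glycans chemically intact. False signals are also unlikely, since DM1 presents no sugar ligand and weak hydrophobic sticking should contribute little at roughly 0.8 nM antibody.

DM1 and Cy3 also use the same amines, which could make the conjugate label less brightly than the reference. Yet only about 4% of its roughly 90 lysines are occupied, and a modest brightness difference would scale all spots together without changing the pattern.

Accessibility is a more real limit. Fc glycans lie partly sheltered between the CH2 domains, and a reference sharing that shelter cannot reveal what both samples miss. The glycans and domains are mobile, though, and lectins do bind intact IgG. Overnight incubation allows binding to develop, while reading without washing preserves weak interactions. Shielding and differing lectin affinities should therefore alter relative intensities and may hide trace species, but are unlikely to conceal the main classes.

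The profile should agree qualitatively with the antibody's principal glycans and resemble that of a typical CHO-derived IgG1. Provided the nine lectins cover these features, it should show core fucose, terminal GlcNAc and terminal β-galactose, reflecting mainly G0F and G1F with some G2F, plus a high-mannose signal from a minor population. Signals for α2,3-sialylation should be weak or absent, and those for α2,6-sialylation, bisecting GlcNAc and α-galactose should be near background. The plan suits its qualitative purpose, although intensities are not glycan percentages and a blank spot does not exclude a trace component.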